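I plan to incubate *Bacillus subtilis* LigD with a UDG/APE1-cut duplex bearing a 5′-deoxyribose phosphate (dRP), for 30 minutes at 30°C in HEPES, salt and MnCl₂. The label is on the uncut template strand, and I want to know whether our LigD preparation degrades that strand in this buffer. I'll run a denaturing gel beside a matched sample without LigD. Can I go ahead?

Most people would worry about nuclease activity carried over with the APE1, but your matched sample accounts for that.

What caught my eye was the incomplete repair mixture, since molecules deprived of neighbouring contacts can underperform. A mutant cytokine, for instance, may bind a lone receptor chain poorly yet bind cells well, probably through another chain. Similarly, this LigD leaves dRP in place unless the adjacent gap is filled, so without nucleotide you would underestimate its lyase.

Expect that to happen in your tube. However, the dRP is on an unlabelled strand, which separates from the template in the gel. You are scoring template survival in exactly this buffer, and that reading holds whether the dRP stays or goes. Go ahead, and compare the full-length fraction between lanes.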